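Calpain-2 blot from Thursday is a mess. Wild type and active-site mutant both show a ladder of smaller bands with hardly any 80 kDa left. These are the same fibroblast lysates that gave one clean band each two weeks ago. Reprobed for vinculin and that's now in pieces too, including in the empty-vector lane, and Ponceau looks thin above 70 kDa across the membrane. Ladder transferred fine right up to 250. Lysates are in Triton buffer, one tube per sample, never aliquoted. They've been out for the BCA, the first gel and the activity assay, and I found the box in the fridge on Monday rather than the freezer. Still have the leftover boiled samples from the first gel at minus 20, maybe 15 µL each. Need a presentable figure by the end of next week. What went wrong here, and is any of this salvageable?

Your lysates degraded in storage. Triton leaves proteases active, and repeated thawing plus time in the fridge let them work. Fragmented vinculin in the empty-vector lane and the loss of large proteins show general proteolysis, while the markers clear the transfer. Those tubes are finished, and the activity assay is suspect unless it was run while they were fresh.

The boiled leftovers are probably fine. Warm them at 70 °C for five minutes, add fresh reducing agent, spin, and run about 7 µL each if the original signal allows, keeping the rest for a second try. Check the Ponceau, then cut the membrane near 100 kDa to probe vinculin above and calpain-2 below. Look at your original blot too, since an unsaturated image with a loading control may already be your figure.

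Start fresh cells today as insurance, as there is time to transfect and blot by next week. For westerns, lyse directly in hot SDS buffer. For activity, lyse a parallel dish in cold Triton buffer with 5 mM EGTA, leaving out E-64 and leupeptin because they inhibit calpain, and assay that day with calcium added back in excess. Snap-freeze the remainder in single-use aliquots at minus 80, with a separate one for the BCA.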